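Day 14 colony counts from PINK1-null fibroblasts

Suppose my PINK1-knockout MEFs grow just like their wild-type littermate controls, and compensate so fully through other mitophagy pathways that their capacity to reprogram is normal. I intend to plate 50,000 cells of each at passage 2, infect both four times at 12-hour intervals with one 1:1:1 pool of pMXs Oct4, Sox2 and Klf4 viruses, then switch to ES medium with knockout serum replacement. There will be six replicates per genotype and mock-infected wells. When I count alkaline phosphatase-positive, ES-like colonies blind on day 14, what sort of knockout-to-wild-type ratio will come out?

The colony count is roughly the number of cells plated, multiplied by the fraction receiving all three factors and the fraction of those that reprogram by day 14. The first and last terms are equal by assumption, which leaves delivery as a possible source of difference.

Infection by pMXs viruses depends on receptor availability and cell division. Because three viruses are needed, small differences are amplified: as a rough illustration, 80% transduction per factor gives 51% triple-positive cells, whereas 70% gives 34%. Halving the count would require a fall to about 63% per factor. Here, however, both genotypes are passage 2 littermate cells, divide at the same rate and receive the same pool, and there is no evident reason for PINK1 loss to alter viral entry or integration. The virus decays over hours, but four additions cover about two days, or roughly two cell cycles, giving both populations the same repeated opportunities. Repeated infection also pushes delivery towards saturation, which shrinks any gap. Mock wells cannot measure delivery, but a substantial genotype difference is unlikely.

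The other concern is whether the count hits a floor or a ceiling. At a rough three-factor efficiency of 0.05 to 0.5%, 50,000 cells yield about 25 to 250 colonies, generally countable in a six-well format. Omitting Myc slows reprogramming, so day 14 may fall towards the low end, but it does so equally for both genotypes. Fibroblast confluence and medium depletion should also match, given equal growth. Even 25 colonies per well gives 150 per genotype and a counting error of about 12% on the ratio, with biological variation adding somewhat more.

The expected knockout-to-wild-type ratio is therefore about 1, with values of roughly 0.8 to 1.25 unsurprising from ordinary scatter, and essentially no ES-like colonies in the mock wells.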